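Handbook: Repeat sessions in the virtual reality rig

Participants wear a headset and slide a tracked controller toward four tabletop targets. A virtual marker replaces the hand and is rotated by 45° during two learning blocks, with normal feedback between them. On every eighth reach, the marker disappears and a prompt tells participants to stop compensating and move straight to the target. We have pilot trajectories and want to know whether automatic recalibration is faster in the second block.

The prompt asks people to abandon a strategy for a single reach. If a fraction λ survives the switch, Δprobe ≈ Δimplicit + λ × Δaim, where Δ is second block minus first. Strategies return quickly, so 20° of extra early aiming with 15% leakage would add 3°. That can suggest savings even when recalibration shrinks. Revise the session as follows.

1. Replace the prompts with aim reports before every reach in both blocks. Have participants always try to hit with the marker, and calculate hand angle minus reported aim. Keep reporting identical, because it encourages aiming.

2. If strategies are unnecessary, clamp the marker 15° off target for 80–100 four-target cycles per block instead. Tell participants that they cannot steer it and should ignore it and reach straight. This isolates recalibration.

3. Finish each block with ten no-feedback cycles aimed at the target. Match the preceding pauses, since about a quarter of adaptation fades within a minute.

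4. Wash out fully, because leftovers mimic savings. After rotation, give at least as many normal-feedback cycles as learning cycles. After a clamp, avoid revealing the drift: reverse it until median hand angle stays within 5° of the target for six cycles, then give at least thirty normal cycles. Check for rebound after one-minute breaks.

5. Give a first-exposure control group matched normal-feedback practice. This practice alone can suppress adaptation by a few degrees, so judge reduced relearning against that group.

6. Predefine cycles 3–7 and the last ten as windows, and compare whole curves by cluster permutation. Test two-sided, since adaptation may fall. Early differences need larger samples.

7. Distrust early gains that come and go with extra aiming. Under clamps, confirm steady reaction times, aftereffects near late-learning levels, and no reported re-aiming.

Leakage is inferred rather than directly measured, and tasks differ, so check rotation findings against a clamped version on this rig.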